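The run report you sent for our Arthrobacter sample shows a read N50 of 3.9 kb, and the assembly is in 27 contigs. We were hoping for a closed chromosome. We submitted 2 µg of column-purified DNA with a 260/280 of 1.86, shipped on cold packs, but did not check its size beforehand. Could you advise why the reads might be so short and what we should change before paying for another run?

The most likely cause is that the DNA was already fragmented, particularly if the extraction included bead beating. Spin columns add some shearing, and a 260/280 of 1.86 says nothing about length. Cold-pack shipping is normally fine. Reads this short often cannot span repeats such as the roughly 5 to 6 kb rRNA operons, which would explain the 27 contigs.

Before paying again, please check any remaining DNA on a genomic TapeStation or a 0.6% agarose gel. A smear mostly below 10 kb means you should re-extract. If it is mostly above 20 kb, ask us to review the library preparation and coverage, since transposase-based rapid kits shorten reads. Long DNA with a tail of small fragments may only need short-fragment depletion.

For a new extraction, harvest a young culture and treat it with 10 to 20 mg/mL lysozyme for an hour at 37 °C, adding mutanolysin if lysis is poor. Follow with proteinase K, RNase A and a high molecular weight method such as Genomic-tip or Monarch HMW. Use wide-bore tips and avoid vortexing and repeated freezing.

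Please aim for 2 µg measured by Qubit, mostly above 30 kb, with a 260/230 near 2, and send us the size trace first. A ligation library giving an N50 above 10 kb at 50-fold coverage will usually close the chromosome.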